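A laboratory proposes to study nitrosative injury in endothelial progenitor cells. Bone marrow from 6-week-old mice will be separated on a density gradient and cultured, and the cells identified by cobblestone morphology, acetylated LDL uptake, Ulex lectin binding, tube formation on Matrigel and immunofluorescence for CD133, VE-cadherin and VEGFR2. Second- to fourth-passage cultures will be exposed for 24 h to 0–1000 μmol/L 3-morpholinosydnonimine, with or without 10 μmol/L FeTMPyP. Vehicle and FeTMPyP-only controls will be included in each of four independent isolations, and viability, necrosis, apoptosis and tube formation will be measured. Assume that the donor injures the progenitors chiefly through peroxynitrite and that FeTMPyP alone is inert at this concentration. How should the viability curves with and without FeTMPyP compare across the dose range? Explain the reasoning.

Let's put donor concentration on the horizontal axis and viability on the vertical. The donor, SIN-1, releases nitric oxide and superoxide, which combine to form peroxynitrite. FeTMPyP catalytically removes peroxynitrite, so we expect less injury at a given dose.

Now suppose we finish with overlapping curves, although the vehicle and FeTMPyP-only wells look fine. Neither control shows that the catalyst works while the donor is present. Could 10 μmol/L simply be overwhelmed by 1000 μmol/L of donor? That hundredfold excess is misleading, because SIN-1 decomposes over hours, giving at most roughly several micromoles per litre of peroxynitrite per minute. Each catalyst molecule would need to turn over only about once a minute, well within its ability. Oxidative damage to the porphyrin could erode protection at the top doses, but is unlikely to abolish it throughout.

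Working back another step, we ask whether peroxynitrite reacts elsewhere before the catalyst reaches it. Carbon dioxide in bicarbonate medium is a fast competitor and yields damaging radicals. Rough rate estimates put both routes in the range of tens per second, so we should expect a useful but incomplete interception. FeTMPyP can also remove superoxide and so reduce peroxynitrite formation. Competition would have to be overwhelming to erase the benefit, and here it more plausibly limits its size. Since we are told that peroxynitrite causes most of the injury, other donor products should leave only a smaller unprotected component.

We therefore expect both curves to start together near 100% and stay close at doses too low to injure. With SIN-1 alone, viability should then fall with dose. With FeTMPyP, the curve should lie higher and shift to the right, with the clearest separation at intermediate to high injurious doses and probably incomplete rescue at 1000 μmol/L. Less apoptosis and necrosis, and better preserved tube formation, should accompany that protection.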